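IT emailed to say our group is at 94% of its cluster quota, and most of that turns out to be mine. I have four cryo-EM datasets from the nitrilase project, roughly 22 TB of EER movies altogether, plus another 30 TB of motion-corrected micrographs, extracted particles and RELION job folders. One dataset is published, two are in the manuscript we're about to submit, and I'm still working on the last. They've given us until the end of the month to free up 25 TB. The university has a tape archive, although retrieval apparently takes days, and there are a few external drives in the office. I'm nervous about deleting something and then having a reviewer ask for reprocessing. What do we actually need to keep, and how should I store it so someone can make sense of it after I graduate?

Keep the raw movies and the small files recording what you did. Motion-corrected micrographs and extracted particles can be regenerated, and a few days' tape retrieval is fine for a reviewer request.

For each dataset, save the EER files, gain reference, defect file and collection parameters, including pixel size, dose, EER grouping and upsampling. Also keep final particle STAR files, motion and CTF metadata, half maps, masks, final maps, models, software versions and RELION's pipeline and job settings. For the two manuscript datasets, leave the final polished particles on the cluster until acceptance, since those cover most requests.

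Start copying all four movie sets to tape now, as it may take days. Verify checksums and test a restore before removing the three finished sets from the cluster, which frees about 16 TB if they're similar in size. Deleting their corrected micrographs and superseded particle stacks should cover the rest. RELION's gentle clean also clears intermediate iterations. Check for symlinks from your active project first.

Deposit the published movies in EMPIAR now, and the manuscript ones on hold until publication, for a free second copy. Use the external drives only as spares.

Give each dataset a README listing the sample, grid, jobs leading to the final map, accession codes and tape location, and put the archive in your PI's name so it outlives your account.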